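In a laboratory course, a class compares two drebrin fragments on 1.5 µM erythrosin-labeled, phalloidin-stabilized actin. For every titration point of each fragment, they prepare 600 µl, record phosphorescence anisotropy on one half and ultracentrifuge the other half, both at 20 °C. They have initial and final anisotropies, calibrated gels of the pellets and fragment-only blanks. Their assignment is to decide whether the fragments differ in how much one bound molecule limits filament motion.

**Question 1. Can the class use its pellets to say how much drebrin was bound during spectroscopy?**

Yes. Trouble can arise when Kd and Bmax are fitted at one actin concentration and used to predict binding at another. Those apparent constants may fail to carry over for a particular construct, even with depletion included. In this class, the spun and illuminated samples were halves of one mixture at one temperature, for both fragments at every dose. Nothing is being extrapolated, and no additional spins are required. The students subtract the blanks and divide moles of pelleted fragment by moles of pelleted actin to obtain the occupancy, v.

**Question 2. How do they get from these data to an effect per molecule?**

They turn each initial anisotropy r0 and final anisotropy r∞ into an angular amplitude:

θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))].

They pair each angle with v from the same mixture and fit each fragment's series to:

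θ(v) = θsat − (θsat − θ0)(1 − v)^n.

The angle θ0 describes undecorated actin, θsat is the limiting angle, and n estimates how many protomers one fragment influences. At low occupancy, the restriction per molecule is n(θ0 − θsat). They should list both factors, since a fragment could restrain protomers more tightly or restrain more of them.

**Question 3. What must they establish before saying that an effect spreads along the filament?**

The fitted curve must describe the points clearly better than a straight line, which corresponds to n = 1. Even then, n is approximate. Because bundling can also limit motion, they should examine turbidity and FRET between separately labeled filaments, with 20 mM MgCl2 providing a bundled control, and remember that loose bundles can escape FRET. If those checks are satisfactory, they can compare the fragments using the occupancies they already have.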